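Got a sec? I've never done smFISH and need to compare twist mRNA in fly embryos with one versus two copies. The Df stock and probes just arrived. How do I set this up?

I'd cross Df/balancer males to wild-type virgin females and compare siblings stained in one tube. Direction matters because a multigene Df in the mother can alter the egg and shift even zygotic expression, so partial dosage compensation could look complete. Use a balancer with an early lacZ marker, detected in a second color. Confirm that the Df removes twist, and check which maternally acting genes it also removes.

1. Collect embryos aged 2-4 hours at 25°C and dechorionate in 50% bleach for two minutes.
2. Shake for 20 minutes in equal volumes of 4% formaldehyde in PBS and heptane, then devitellinize with methanol.
3. Rehydrate and equilibrate in 2x SSC with 10% formamide, keeping everything RNase-free.
4. For Stellaris-type probes, hybridize overnight in the dark at 37°C, at about 125 nM in that buffer plus 10% dextran sulfate.
5. Wash twice for 30 minutes at 37°C in formamide/SSC, add DAPI and mount in antifade.
6. Image ventral cells with a 63x or 100x oil objective and 0.3 µm steps, keeping settings constant.
7. Count spots with FISH-quant in about ten embryos per genotype, treating each embryo as one replicate. If spots overlap, divide total background-corrected intensity by single-spot intensity.

Match embryos within cycle 14 by membrane ingression, because age can outweigh a twofold dosage difference. Without a marked balancer, genotype by nuclear transcription sites: Df embryos show at most one per nucleus, while siblings often show two.

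Your Df may have no maternal effect, so run the reciprocal cross alongside to check. If one-copy levels differ between directions, report both and use the cross with Df fathers for your one-copy to two-copy ratio.

Try wild type first. You should see a bright ventral stripe with nearly empty dorsal cells.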